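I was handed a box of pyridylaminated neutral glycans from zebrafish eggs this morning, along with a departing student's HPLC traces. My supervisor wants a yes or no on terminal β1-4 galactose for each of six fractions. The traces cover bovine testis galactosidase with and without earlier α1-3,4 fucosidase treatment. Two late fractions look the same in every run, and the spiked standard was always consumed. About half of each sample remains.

I am tempted to write two noes, but what would a Galβ1-4Gal cap look like here? It would resist the bovine enzyme and keep the fucose protected, giving exactly these traces. The spike only tells me that galactose comes off GlcNAc. Both fractions stay "resistant, unresolved."

I will spend the first aliquot on LC-MS. Assuming one core GlcNAc, Hex5HexNAc3dHex2 fits two Lewis x antennae, so a sixth or seventh hexose would suggest capping. It might also be mannose, so I want MS/MS evidence of a Hex2HexNAc1dHex1 antenna.

That still leaves linkage. I need a β1-4-specific galactosidase, and I cannot assume it cuts the cap, so I will test it on a known Galβ1-4Gal glycan. If it works, I will run it, then fucosidase, then galactosidase, with inactive-enzyme controls, expecting losses of 162, 146, and 162 Da per capped antenna. Otherwise I need authentic standards or methylation analysis and NMR.

The other fractions need a linkage-specific digest too, since bovine sensitivity also fits β1-3. I will write "no" only where every peak is excluded.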